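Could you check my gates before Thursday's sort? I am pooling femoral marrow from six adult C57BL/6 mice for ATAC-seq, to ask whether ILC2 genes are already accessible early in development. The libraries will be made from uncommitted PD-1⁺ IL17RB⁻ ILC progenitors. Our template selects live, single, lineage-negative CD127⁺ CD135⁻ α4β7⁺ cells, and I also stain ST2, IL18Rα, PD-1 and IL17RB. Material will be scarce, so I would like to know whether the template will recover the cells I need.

Your template suits this sort. An α4β7⁺ gate causes trouble when the target is the late ILC2-committed precursor, because the integrin declines as IL17RB comes on. Your libraries will come from PD-1⁺ IL17RB⁻ progenitors, which have yet to make that transition and still express plenty of α4β7.

Keep the existing gates, then select ST2⁻ IL18Rα⁺ events and collect the PD-1⁺ IL17RB⁻ fraction. Place the boundaries with fluorescence-minus-one controls, check purity if you can spare the cells, and prepare your libraries as planned.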